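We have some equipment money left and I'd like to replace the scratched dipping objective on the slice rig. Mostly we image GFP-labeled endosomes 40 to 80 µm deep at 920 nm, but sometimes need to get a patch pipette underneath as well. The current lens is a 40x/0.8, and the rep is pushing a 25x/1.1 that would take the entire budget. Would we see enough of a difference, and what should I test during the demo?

You should see a clear difference. Going from 0.8 to 1.1 NA theoretically shrinks the focal spot by about a quarter laterally and half axially, and collects roughly twice the light. I'd buy it, provided your beam nearly fills its larger back aperture and your pipettes fit.

At the demo, image the same endosomes at 40 and 80 µm, matching pixel size and power at the sample, and adjust the correction collar. Borrow an undamaged 40x for comparison, since your scratched one will flatter anything. Measure axial resolution with 0.2 µm beads, check threads and focus travel, and actually patch a cell, because working distance is typically 2 mm versus your 3 mm or more.

If access is awkward or the gain small, buy another 40x/0.8 and keep the change.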